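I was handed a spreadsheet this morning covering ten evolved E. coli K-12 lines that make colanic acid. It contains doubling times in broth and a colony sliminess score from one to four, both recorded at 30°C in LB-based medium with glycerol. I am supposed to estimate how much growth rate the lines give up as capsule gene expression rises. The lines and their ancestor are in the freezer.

My horizontal axis needs to be expression, and I do not actually have that. Sliminess may mostly tell me how much polymer a line releases. A line scored one could be holding on to its capsule and transcribing far more than a line scored four, so even the sign of my slope could be wrong. I cannot just flip the scores either, since it is only a hypothesis that strong activation causes anchoring.

I will revive everything under the same conditions and sample exponential and stationary growth. Could I lose cells while collecting them? Anchored capsule can hinder pelleting, so I will first give 1 ml a 10-minute spin at 3,300 × g and take the ratio of mid-depth to starting turbidity. If cells linger, I will lyse unspun culture throughout.

Then I will quantify *wza* and *rprA* by RT-qPCR against 16S rRNA, relative to the ancestor. I will plot growth rate against exponential-phase *wza*, since that matches the doubling times. For today, I must report that the cost cannot yet be estimated.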